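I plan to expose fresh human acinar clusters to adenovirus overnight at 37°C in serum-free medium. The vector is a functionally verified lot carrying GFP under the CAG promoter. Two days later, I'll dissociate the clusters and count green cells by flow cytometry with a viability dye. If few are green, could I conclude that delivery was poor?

Dead cells could dilute the count, but your dye lets you exclude them. The long warm incubation also catches my eye, because unstabilised samples move on from their initial state while they sit. Even after boiling, the protein partners SpyCatcher and SpyTag can apparently keep bonding in storage, inflating measured coupling.

To hide transduced cells, though, such drift must remove something that the signal requires. That happens with Amylase-Cre: warm acinar cells become duct-like and silence its promoter, which is why that vector is delivered overnight at 4°C before rewarming. CAG is active in both acinar and duct-like cells, so your signal has no such requirement.

Transduce at 37°C as planned. A low green fraction among live cells would reasonably indicate poor delivery.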